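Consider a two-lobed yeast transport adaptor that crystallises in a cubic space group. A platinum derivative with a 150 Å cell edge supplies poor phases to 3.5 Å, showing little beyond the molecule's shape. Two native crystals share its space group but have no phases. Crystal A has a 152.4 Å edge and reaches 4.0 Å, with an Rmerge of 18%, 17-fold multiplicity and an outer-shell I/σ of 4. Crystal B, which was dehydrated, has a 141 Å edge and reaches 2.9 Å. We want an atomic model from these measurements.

Diffraction samples a molecule's Fourier transform at points fixed by the lattice. A different cell samples different points, so its amplitudes constrain the phases, provided the molecule keeps its shape. An identical cell adds little, but a 1–2% change can suffice.

Cross-crystal averaging imposes this constraint by requiring ρ₂(Rx + t) = ρ₁(x) inside a mask, where ρ is density, R a rotation and t a translation. Now suppose one lobe turns by θ. A point at distance r from the hinge axis moves 2r sin(θ/2), or about 9 Å for 20° at 25 Å. No single operator then fits both lobes, and averaging mixes helices with solvent.

B has (141/150)³ = 0.83 of the derivative's volume, a loss that could accompany such bending. A differs by only 1.6% in edge, so it probably preserves the shape. Its precision is also adequate, since Rpim ≈ Rmerge/√(multiplicity − 1) = 4.5%. The order of work follows.

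1. Apply density modification to the experimental map, place tentative helices and mask them.
2. Index A consistently and supply only its amplitudes and sigmas to DMMULTI. Start with the same molecular orientation and position relative to the symmetry axes, and refine that operator while averaging.
3. Look for new secondary structure, assign the lobes and dock homologues roughly. Side chains are unlikely.
4. Cut out each lobe's density for separate molecular replacement against B. Each lobe thus gets its own operator, without the errors of crude coordinates. If one searches poorly, suspect an internal hinge.
5. Check packing. A top hit with a Z-score near 6 may be right if it adjoins the confidently placed lobe.
6. Calculate phases from the combined solutions, build only if both lobes are interpretable, and confirm with Rfree.

Experience with this order is limited and hinge motion is an inference, so treat the percentages as guides and judge by the maps.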